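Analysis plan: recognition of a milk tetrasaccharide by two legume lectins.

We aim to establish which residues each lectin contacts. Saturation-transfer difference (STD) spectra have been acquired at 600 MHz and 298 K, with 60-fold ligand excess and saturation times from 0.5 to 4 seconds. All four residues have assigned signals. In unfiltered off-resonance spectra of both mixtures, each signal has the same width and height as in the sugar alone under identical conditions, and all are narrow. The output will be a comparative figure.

We will calculate conventional percentage maps for both proteins. Such maps mislead when exchange with the bound state selectively broadens contacting protons, erasing their STD and leaving other residues to set the scale. Here every signal keeps its free-ligand width and height with both lectins, so no residue has been lost in that way.

The analysis will proceed as follows.

1. For each resolved proton and saturation time, we will calculate STD = (I_off − I_on)/I_off, using the off-resonance and on-resonance intensities.

2. We will fit STD(t) = STD_max × [1 − exp(−k_sat × t)] and take STD_max × k_sat as the initial slope. This reduces bias from differences in longitudinal relaxation.

3. Within each lectin's dataset, we will set the largest slope to 100% and express the others relative to it.

4. We will report residues lacking STD as "no contact detected", since their lines remain sharp.

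The figure will show the two maps side by side. Differences exceeding the measurement uncertainty will be interpreted as differences in contact pattern, without inferring relative affinity.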